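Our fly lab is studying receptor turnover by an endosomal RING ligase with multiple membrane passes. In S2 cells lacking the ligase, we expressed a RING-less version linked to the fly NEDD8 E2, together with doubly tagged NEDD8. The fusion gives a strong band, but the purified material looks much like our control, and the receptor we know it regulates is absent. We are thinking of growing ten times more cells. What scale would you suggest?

Stay at small scale and vary the bait. Your strong band shows that the protein is made, but fusions carrying a ligase's entire membrane portion can be almost inactive. If yours is, extra cells will mostly supply extra background.

Design two more E2 fusions from the cytosolic sequence, omitting the RING. Start with the most compact candidate binding domain, counting ubiquitin-binding modules as candidates, and then lengthen it to take in the next interaction region. Losing the endosomal anchor does not rule out labeling your receptor, since soluble fragments can reach membrane proteins.

Run both beside the existing fusion and the unfused ligase. For each, examine expression, the overall smear of tagged NEDD8, and shifted receptor bands after a denaturing pulldown. A construct earns a large culture only when the smear strengthens and the receptor shifts. If two qualify, screen both, and follow up the hits with binding and ubiquitination assays on the native ligase.

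Support for this approach comes from mammalian gp78, so success in flies is not assured. Partners contacted only inside the bilayer may also escape a soluble bait.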